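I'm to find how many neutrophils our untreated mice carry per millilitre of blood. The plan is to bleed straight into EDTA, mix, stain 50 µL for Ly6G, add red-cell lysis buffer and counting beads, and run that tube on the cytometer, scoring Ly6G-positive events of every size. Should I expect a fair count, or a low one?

Clotting is the obvious worry, but prompt mixing with EDTA takes care of it.

I am, though, describing the whole blood from a processed sample. That misleads when handling removes members of a population that happen to be stuck to something. Mouse neutrophils often have platelets attached, and this lowers their recovery by negative selection, probably because the aggregates go out with the unwanted cells. Depleting donor platelets beforehand can improve that yield.

But such a loss needs a discarded fraction, and where is mine? There's no magnet, no wash and no size gate. A neutrophil wearing platelets stays in the tube, stains for Ly6G and is counted.

So I expect a fair count, and depletion has nothing to rescue. I'll leave the mice untreated, stain as planned and calculate the concentration from the beads.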